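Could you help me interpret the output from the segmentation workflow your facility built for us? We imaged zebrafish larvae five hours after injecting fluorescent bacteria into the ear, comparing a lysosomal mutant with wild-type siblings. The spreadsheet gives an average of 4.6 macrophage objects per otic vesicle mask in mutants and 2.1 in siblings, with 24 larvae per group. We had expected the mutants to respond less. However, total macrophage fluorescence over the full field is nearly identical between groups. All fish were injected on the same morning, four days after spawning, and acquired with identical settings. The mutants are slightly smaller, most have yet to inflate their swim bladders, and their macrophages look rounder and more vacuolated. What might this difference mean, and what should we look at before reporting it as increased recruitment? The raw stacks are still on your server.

I wouldn't call this increased recruitment yet. At 4 dpf, macrophages enter the vesicle less readily than at 3 dpf and gather around it, so your mask may miss much of the siblings' response. Smaller size and uninflated swim bladders suggest the mutants are effectively younger, so their ears may simply still let more cells in. Equal total fluorescence fits that, but cannot prove it, because cells moving within the field leave the total unchanged.

In the raw stacks, count inside the vesicle and in a surrounding band separately, and compare the sums. Similar sums with more mutant cells inside would point to a difference in entry. Compare ear size and canal morphology, then repeat at 3 and 4 dpf to allow matching by stage.

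The workflow may also split vacuolated macrophages into several objects, since dark vacuoles break up their signal. Overlay the labels on about ten raw stacks per genotype and compare with blinded manual counts. Several small objects within one cell would confirm splitting. In that case, fill holes, reduce watershed splitting and rerun both groups identically. Check in 3D that the masks fit the smaller mutants and exclude overlying cells and autofluorescent debris.

The mutants might also have more macrophages there already, for example around uncleared dead cells. Include uninjected and PBS controls for both genotypes, and check that bacterial loads are comparable. Fix the band's edge where macrophage density in infected siblings falls to PBS levels. I would report increased recruitment only if the rise above PBS is larger in stage-matched mutants, using validated counts of vesicle plus band.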